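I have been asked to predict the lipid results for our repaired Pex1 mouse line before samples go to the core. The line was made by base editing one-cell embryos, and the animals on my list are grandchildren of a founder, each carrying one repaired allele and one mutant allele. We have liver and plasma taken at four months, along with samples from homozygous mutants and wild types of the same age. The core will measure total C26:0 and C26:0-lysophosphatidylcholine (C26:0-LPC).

These lipids accumulate when peroxisomes cannot shorten very-long-chain fatty acids. If we had corrected only the liver after birth, I would predict them separately, since C26:0-LPC has its own sources and turnover and can stay high for months while total hepatic C26:0 recovers.

But these mice inherited their repair, and the disease is recessive. Every tissue has had working Pex1 since conception, so no excess ever built up. I will predict wild-type levels for both markers in liver and plasma and run the ordinary comparison with controls.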